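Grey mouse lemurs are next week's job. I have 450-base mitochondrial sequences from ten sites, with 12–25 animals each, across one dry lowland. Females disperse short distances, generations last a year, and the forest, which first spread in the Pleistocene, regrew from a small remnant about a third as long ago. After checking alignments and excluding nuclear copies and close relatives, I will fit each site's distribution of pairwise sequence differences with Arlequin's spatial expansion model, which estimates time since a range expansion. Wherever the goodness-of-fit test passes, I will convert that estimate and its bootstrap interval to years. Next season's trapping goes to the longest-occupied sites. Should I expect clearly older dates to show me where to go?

What event does a site's mismatch distribution actually date? Two sampled lineages either meet recently in the local population or trace back through migrants to the shared source. Short female dispersal makes the first outcome common, giving many identical pairs. The remaining pairs supply the peak that sets the expansion time, and their ancestry belongs to the whole lowland. Even under ideal conditions, sites settled at different times can therefore return much the same date.

Then why might some look clearly older? The regrowth resets the clock only if the remnant reduced the females to nearly one lineage. The chance that two lineages stay distinct through it is about exp(−t/N), for t generations and N breeding females. As an illustration, two thousand females over two thousand years leave 37% of pairs unmerged, and a small forest can hold many mouse lemurs. Survivors could carry differences dating from the first spread, about three times as old.

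Would a minority of old lineages matter? If they made up a tenth of a site's animals, 18% of pairs would compare old with common types. With many other pairs identical, those comparisons could dominate the informative part of the distribution. Local drift would keep them at some sites and remove them at others, so estimates could jump between the two ages regardless of settlement order.

Would the checks catch this? The model readily fits a spike at zero plus one peak at either age, and 12–25 animals give the test little power. The bootstrap simulates the fitted model, so separated intervals would not validate the interpretation. Mutation rate uncertainty worries me less, since it rescales all sites together.

I would not allocate trapping by these dates, and I am fairly sure of that. Clearly older values risk marking where ancient lineages happened to persist. Treat them as regional history, and choose sites using independent evidence of forest continuity, or spread the effort across the lowland.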